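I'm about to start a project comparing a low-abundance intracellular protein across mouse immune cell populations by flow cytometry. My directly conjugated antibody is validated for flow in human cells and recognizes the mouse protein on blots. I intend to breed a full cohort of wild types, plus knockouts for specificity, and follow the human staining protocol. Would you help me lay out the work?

Before breeding the cohort, stain your target cells from two or three wild types and knockouts side by side. Titrate the antibody, and include cells known to contain more of the protein, such as an overexpressing line.

An antibody can recognize a mouse protein and still have too little target to give a flow signal. This happens with Lrrk2: conjugated c41-2 cannot distinguish wild-type from knockout spleen cells, whereas myeloid cells from overexpressing WT-Lrrk2 BAC mice stain specifically. Your protein may be easier, and the small run will tell you.

Should the positive control fail, work on the stain. Should it be the only sample above background, choose according to your question. For endogenous amounts, try immunoblotting first. For comparisons among populations where extra protein is acceptable, use an overexpressing mouse if a suitable one exists. Include knockouts each time, subtract their median fluorescence from that of the corresponding population, and label the findings as overexpression.

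For now, set aside only the pilot animals, and expand the wild-type colony if they clearly separate from knockouts.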